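When you fix synaptosomes in suspension for imaging, formaldehyde visibly clumps them. You might expect brief, cold, quenched fixation to leave them dispersed, but clumps form even with 1% paraformaldehyde (PFA) for 10 minutes at 4°C followed by glycine. The evidence is unquantified images for crude synaptosomes from frozen mouse cortex, and is anecdotal for human synaptosomes. One guess is that crosslinking continues after quenching. Alternatively, clumps may form during fixation itself, in which case less PFA might help.

Resuspend the pellet in ice-cold PBS and pass it once through a 27-gauge needle. Instead of PFA, fix with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, in PBS for 10 minutes. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C. EGS adds no visible clumping to crude mouse preparations and permits immunostaining and super-resolution imaging. Its performance on human, gradient-purified or never-frozen synaptosomes isn't established.

Synaptosomes are negatively charged, so start by capturing them on positively charged glass. Treat glass with 1% (v/v) 3-aminopropyltriethoxysilane (APTES) for 20 minutes at 60°C, rinse and dry it, and apply the suspension for one hour. The particles attach without centrifugation or crosslinking to the surface and withstand washing, though the evidence is anecdotal. Compare fields before and after washing to confirm retention.

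Unfixed synaptosomes also aggregate. If separately dyed crude mouse aliquots are pelleted together in PBS, expect about one flow cytometry event in ten to carry both dyes, which underestimates aggregation because same-color aggregates go uncounted. The rate after needle passage, EGS fixation and glass capture isn't established. Aggregates survive dilution and increase with pelleting and time, so avoid unnecessary spins and delays. Sucrose/EDTA/Tris buffer reduces aggregates without eliminating them, but Tris consumes EGS, so keep it out of the fixation.

Compare unfixed, PFA-fixed and EGS-fixed aliquots at equal density in brightfield. This comparison detects only clumping added by fixation, while plating a dilution series detects only chance neighbors. Neither excludes existing aggregates. Before trusting presynaptic and postsynaptic pairing or colocalization, mix separately dyed aliquots before processing, or stain largely exclusive markers such as VGLUT1 and VGAT, and count double-positive particles.

If all three aliquots clump or double positives appear, first try cutting pelleting and delays further, then recheck. If neither fixative adds clumps or double positives, PFA remains reasonable for your preparation. If only PFA adds them, use EGS.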